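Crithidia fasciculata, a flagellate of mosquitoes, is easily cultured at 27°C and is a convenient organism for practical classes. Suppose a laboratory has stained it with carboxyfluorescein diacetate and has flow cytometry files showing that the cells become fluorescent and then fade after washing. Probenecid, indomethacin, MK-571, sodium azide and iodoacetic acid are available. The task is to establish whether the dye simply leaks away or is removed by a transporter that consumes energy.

Run the assay at 37°C with a parallel arm at 27°C. Using only the growth temperature risks a false negative. In epimastigotes of the related Trypanosoma cruzi, inhibition can be several times more apparent at 37°C, probably because warm controls export dye faster and separate from blocked cells. The conditions below come from that species, on limited evidence. Crithidia may tolerate heat less well, so pilot both temperatures and check viability for every treatment at 37°C.

1. Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, the most ABCC-selective of these. Low doses hide inhibition, while higher ones can be toxic. Use RPMI for these samples and their vehicle controls.
2. For energy depletion, pretreat other cells with 40 mM azide or 1 mM iodoacetic acid for 60 minutes in glucose-free PBS. Keep them and their controls in PBS throughout.
3. Load one million cells with 5 µM carboxyfluorescein diacetate for 30 minutes at the assay temperature, with transport inhibitor or vehicle. Reserve an aliquot on ice to distinguish altered loading from blocked export.
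4. Spin at 1,000 × g for 10 minutes. Resuspend in prewarmed, dye-free medium containing the same transport inhibitor, and allow 30 minutes of efflux at the assay temperature.
5. Spin again, resuspend in cold PBS and hold on ice until acquisition.
6. At each temperature, gate at the matched control's 95th percentile and subtract the control's positive percentage from each treated sample's.
7. From median fluorescence, calculate the inhibition index (treated divided by control) and the efflux index (after loading divided by after efflux).
8. Compare media with and without glucose. Energy-dependent export should give a higher efflux index with glucose.

The warm arm serves to detect transport, and the cool arm describes it at insect temperature. Warming does not help with every dye or treatment. A positive result supports ABCC-like activity without identifying the protein.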